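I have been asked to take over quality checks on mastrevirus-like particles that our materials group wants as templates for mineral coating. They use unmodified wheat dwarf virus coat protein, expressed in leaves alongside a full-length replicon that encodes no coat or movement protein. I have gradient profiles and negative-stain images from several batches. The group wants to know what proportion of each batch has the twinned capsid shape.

My first thought is to count pairs, but what else could make a pair? With full-length DNA and separately expressed coat protein, even wild type makes "doubles", two distinct isometric shells side by side. A batch could be full of pairs yet poor in fused capsids. The gradients will not warn me, since both forms have similar protein-to-DNA ratios.

So I need to score the waist. I will call a particle geminate (G) only if a straight line divides it across its full width. Two rounded outlines make a double (D), and a lone shell is a single (I). I will fix these criteria first, hide the batch labels and list uncertain particles separately. Then I will report G/(G + D + I) and G/(G + D).

I must also confirm that handling was identical, because doubles seem to split easily. I will not rely on a half-length DNA control, since mastrevirus protein may yield no recoverable particles with it. This scoring is unvalidated, so I will compare class averages with a known geminate structure.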